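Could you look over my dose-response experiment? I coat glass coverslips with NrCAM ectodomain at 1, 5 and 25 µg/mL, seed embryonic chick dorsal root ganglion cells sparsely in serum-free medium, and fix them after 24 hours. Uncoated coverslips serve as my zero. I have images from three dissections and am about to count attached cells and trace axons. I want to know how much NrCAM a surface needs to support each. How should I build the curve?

Most people would plot each readout against coating concentration and subtract the uncoated value. However, glass itself supports attachment and axons, even in sparse, serum-free, one-day cultures, apparently because cells shed proteins onto it. That background can flatten an active protein's curve, and subtraction cannot recover the hidden response.

Rebuild the series so that cells have only NrCAM to grip. Obtain hexagonal arrays of roughly 5 nm gold dots spaced 30, 55, 70, 85 and 140 nm apart, verified by electron microscopy. Passivate the intervening glass with polyethylene glycol (PEG) silane, which is the decisive step. Attach thiol-nitrilotriacetic acid to the gold and load it with nickel. Add ectodomain, His-tagged at its membrane-proximal end, at 1 µg/mL in PBS overnight at 4°C. Wash five times for 15 minutes before seeding.

Plot attachment and length separately against molecules per µm², calculated as 1.155 × 10⁶/d² for spacing d in nanometers, assuming one molecule per dot.

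Results differ between labs, so check your own background against PEG-only glass, which should stay essentially empty.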